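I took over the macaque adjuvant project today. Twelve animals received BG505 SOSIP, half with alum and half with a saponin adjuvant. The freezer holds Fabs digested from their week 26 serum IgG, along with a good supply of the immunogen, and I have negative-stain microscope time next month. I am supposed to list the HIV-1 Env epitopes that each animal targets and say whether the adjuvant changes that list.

I must map every macaque on a second trimer as well as on BG505, in separate tubes. BG505 alone could miss antibodies, particularly against conserved gp41 sites, and make a difference in visibility look like an adjuvant effect on targeting. I'll pick a related, native-like trimer that these animals never received and confirm serum binding by ELISA. With conditions and particle counts kept alike, I'll count an epitope if either probe shows it, then compare adjuvants per probe and combined. Empty cells will read "not detected with these probes."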